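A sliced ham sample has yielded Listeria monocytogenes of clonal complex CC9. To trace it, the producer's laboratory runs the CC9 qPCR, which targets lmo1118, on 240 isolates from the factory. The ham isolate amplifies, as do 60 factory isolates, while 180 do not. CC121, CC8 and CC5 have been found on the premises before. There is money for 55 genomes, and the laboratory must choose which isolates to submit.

**1. Can the 180 negatives be dismissed, given that the ham isolate amplified?**

No. The gene can be present in one isolate and missing from an almost identical relative, probably through deletion by flanking insertion sequences. Dismissing negatives could remove the source itself.

**2. How should the laboratory choose?**

It should exclude only isolates shown to be something else. First it runs known positives and negatives at similar DNA concentrations and places each Ct cutoff just above the early true positives, since published cutoffs can admit wrong-complex signals. It then tests the negatives for CC121, CC8 and CC5, commonest first, removing clear positives. The rest, including intermediate results, are checked for species and sequenced. Spare slots go to CC9 positives from varied places and dates, plus a few excluded isolates as a check. Genome-wide distance to the ham isolate defines a match.

**3. Suppose 20 remain unassigned and half prove to be CC9. What fraction of CC9 did the assay miss?**

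Use Uf/(P + Uf), with P marker positives, U unassigned isolates and f the CC9 share of those sequenced. This gives 10/(60 + 10), or about 14%.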